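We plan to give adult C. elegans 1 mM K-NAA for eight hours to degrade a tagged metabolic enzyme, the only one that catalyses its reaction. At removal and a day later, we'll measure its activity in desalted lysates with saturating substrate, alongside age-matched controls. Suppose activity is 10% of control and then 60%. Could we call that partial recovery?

Pulse-and-washout designs can mislead when something stands between the protein and the measurement. Function may then continue for hours, possibly on earlier deliveries, while protein stays scarce long after treatment. That is how a worm lacking kinesin-1 can swim well at removal and badly the next day.

Your assay has no such intermediate. Desalting removes accumulated small molecules, you supply the substrate, and no other enzyme can do the work. The rate therefore reports the active enzyme present when the worms were harvested, with no postponed failure to emerge.

So yes, that would be partial recovery of enzyme activity. Normalise to total protein, compare each time with its control, and report it as planned.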